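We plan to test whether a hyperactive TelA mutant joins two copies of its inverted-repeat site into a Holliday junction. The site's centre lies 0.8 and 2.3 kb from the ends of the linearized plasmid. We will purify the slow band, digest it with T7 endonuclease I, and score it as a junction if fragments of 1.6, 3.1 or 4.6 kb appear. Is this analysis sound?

Add 0.8 and 2.3 kb to the accepted products before scoring anything. This nuclease can cut such junctions mainly into single arms, so a rule requiring two-arm fragments could reject a real one. Both sets will also apply to variants with asymmetric centres, which can give either pattern.

Each gel will include junction without nuclease and linear substrate with nuclease. We will also confirm that the mutant performs no ordinary telomere resolution, another source of these sizes. If those checks are clean, we will score either pattern as supporting a junction.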